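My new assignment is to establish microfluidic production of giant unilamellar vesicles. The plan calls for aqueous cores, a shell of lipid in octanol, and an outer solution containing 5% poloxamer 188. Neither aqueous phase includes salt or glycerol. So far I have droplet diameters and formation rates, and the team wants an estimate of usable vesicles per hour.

Quoting the droplet rate could count vesicles that never survive. Poloxamer at 5% without glycerol can cause rupture as octanol leaves the membrane. Whether labs lose almost all or hardly any varies for unidentified reasons, so I must count dye-retaining, membrane-stained vesicles in a trial collection.

If I find rupture, my first change is 0.1% w/v outer poloxamer. If that leaves oil clinging, I'll test what helped in one system: easing confined flow to approximately 1 mm/s, raising lipid concentration or negative charge, or centrifuging at 2,000 × g for sixty seconds.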